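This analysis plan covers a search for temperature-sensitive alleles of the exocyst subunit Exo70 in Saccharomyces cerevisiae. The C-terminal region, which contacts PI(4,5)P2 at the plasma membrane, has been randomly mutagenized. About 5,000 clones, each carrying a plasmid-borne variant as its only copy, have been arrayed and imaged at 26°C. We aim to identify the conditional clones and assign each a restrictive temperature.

The mutagenized region binds a lipid whose abundance rises with heat. Warming could therefore damage a variant while also supplying more of the ligand that helps it work. Mutations near the lipid pocket of another protein, Boi1, can block growth at 35°C yet permit it at 37°C, so a single hot plate could undercount our conditional clones. That precedent involves a few related alleles in one background, and it does not establish the best temperature for Exo70. We will use both.

1. The entire array will be replicated to 26, 35, and 37°C and scored after two days. No clone will be excluded until all three images are available. This is the decisive step, because follow-up reaches only the clones we retain.

2. A candidate will be any clone that grows at 26°C and fails at 35°C, 37°C, or both. Growth on the hotter plate will not cancel a failure on the milder one.

3. Candidates and any designed substitutions will be spotted in serial dilution with wild type at 26, 30, 35, and 37°C. Incubator temperatures will be measured independently, and reversals will be repeated. The temperature of weakest growth will be designated restrictive.

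4. Results will be presented by temperature, without interpolation. A clone that passes both extremes but lacks intermediate readings will be listed as unresolved.

5. Integrated or truncated versions will undergo the full series again. If an allele cannot be integrated, we will retain the plasmid version and consider dosage as a cause.

6. Confirmed reversing alleles will receive either an overexpression plasmid for the PI(4,5)P2-producing kinase Mss4 or empty vector, and will be compared at their restrictive temperature. Rescue will count as support for compensation, though not proof. Lack of rescue will not alter the growth classification.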